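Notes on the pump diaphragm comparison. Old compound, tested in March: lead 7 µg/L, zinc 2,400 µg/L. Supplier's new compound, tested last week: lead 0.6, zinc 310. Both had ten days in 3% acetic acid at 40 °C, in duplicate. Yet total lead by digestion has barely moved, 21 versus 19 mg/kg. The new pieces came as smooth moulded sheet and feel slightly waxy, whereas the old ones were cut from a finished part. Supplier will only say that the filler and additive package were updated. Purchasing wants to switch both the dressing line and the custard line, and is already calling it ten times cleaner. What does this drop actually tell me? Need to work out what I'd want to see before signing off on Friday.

The drop tells me that these pieces released about twelve times less lead and eight times less zinc into acid. Lead content is essentially unchanged, so I can't support "ten times cleaner". Custard remains untested: its simulant is 50% ethanol, which draws far more lead than acid from some elastomers, enough to turn a clear pass into a failure. The new additives might hold lead in a form that ethanol extracts, but only testing will tell.

The specimens could also explain the drop. Cut edges expose filler, whereas moulded skin covers it, and the waxy feel suggests a bloom that keeps aqueous acid out. Fat, hot cleaning and flexing could remove that protection. A real formulation improvement is also possible, and total zinc would show whether they cut the zinc oxide.

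Before signing, I want metals measured after ten days at 40 °C in both acid and 50% ethanol, judging each element by its higher result. That means finished diaphragms in both compounds tested together, in triplicate with blanks, at the same area to volume ratio with only the food face exposed. It should follow our cleaning cycle and include three successive exposures. I also need a compliance declaration and organic migration data covering fatty foods at our temperatures. Acid covers only part of the dressing's behaviour, so it needs oil too.

Ten days won't fit before Friday, but I can run 24 hours in both liquids on new sheet as received, hot detergent washed and abraded, alongside the old compound. A rise after washing points to bloom, and a rise only after abrasion points to skin. If all stay low, I'll support a dressing trial once the declaration arrives, with full approval waiting for finished parts. Custard must wait, because lead in ethanol can be low after one day yet fail after ten.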